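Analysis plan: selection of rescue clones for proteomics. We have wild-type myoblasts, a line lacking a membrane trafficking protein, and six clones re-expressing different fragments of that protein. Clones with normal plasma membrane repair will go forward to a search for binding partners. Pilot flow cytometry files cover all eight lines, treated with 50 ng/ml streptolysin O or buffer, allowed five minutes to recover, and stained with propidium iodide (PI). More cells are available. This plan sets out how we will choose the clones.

The customary analysis would split dim from bright cells at the valley and call everything below it repaired. However, incompletely resealed cells admit only a little PI, forming a shifted dim peak or an intermediate population that can pass as repaired. A mild dose and five minutes of recovery may also let slow cells catch up. We could therefore send a defective clone for proteomics, so selection will rest on a new run.

1. We will bind toxin on ice for five minutes at doses spanning 50–300 ng/ml, adjusted for our batch. Every line will have no-toxin and calcium-free controls.
2. Cells will repair at 37 °C with calcium for 90 seconds, then return to ice. A five-minute set will help separate delayed from lasting failure.
3. PI will be added afterward for five minutes, since earlier addition would label cells that later reseal.
4. We will gate at the 99th percentile of the no-toxin negative peak, excluding already dead cells and checking each line's baseline. The gate will stay fixed across doses.
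5. At each dose, the percentage incompletely resealed will be 100 × (P − P₀)/(100 − P₀), where P and P₀ are the percentages above the gate with and without toxin.
6. We will overlay histograms, record dim peak medians, and report intermediate and bright cells separately, defining bright by the calcium-free peak.

A clone will advance if it matches wild type across replicates at doses where wild type is just beginning to fail and the knockout is clearly worse. It must also show comparable permeabilization without calcium, including at a nonsaturating dose, because lighter wounding could imitate rescue.

Support for this design is limited, and results vary between laboratories. We will check it by comparing both gates on our files and imaging attached cells before committing any clone.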